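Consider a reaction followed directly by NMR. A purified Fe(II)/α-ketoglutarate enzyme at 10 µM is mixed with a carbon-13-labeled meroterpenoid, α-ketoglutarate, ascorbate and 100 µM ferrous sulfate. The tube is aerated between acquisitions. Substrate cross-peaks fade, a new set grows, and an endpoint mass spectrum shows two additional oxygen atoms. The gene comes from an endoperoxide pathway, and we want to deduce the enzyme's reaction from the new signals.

The telling detail is the tenfold excess of iron over enzyme. With one metal site per protein,

iron outside active sites ≥ added iron − enzyme = 100 − 10 = 90 µM.

Ascorbate keeps this pool reduced, and Fe(II) can cleave O–O bonds. The tube may therefore host two consecutive reactions: the enzyme makes peroxide P, and free iron converts P into isomer I. In the simplest model,

d[I]/dt = k[free Fe(II)][P].

P and I have equal masses, and NMR may faithfully describe I. Because k is unknown, shorter incubation is an unproven remedy, and adding EDTA later cannot restore P. Turnover, however, needs only bound iron. **Omitting the supplement should therefore suppress the second reaction while copurified metal sustains the first.** The procedure follows from this.

1. Retain that metal by purifying without chelators.
2. Incubate about 10 µM enzyme, 250 µM substrate, 2.5 mM α-ketoglutarate and 4 mM ascorbate in 50 mM Tris-HCl, pH 7.5, adding no iron. Observe at intervals over 2.5 hours at 30 °C.
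3. Prepare three companion tubes: one with 100 µM FeSO₄, one with 1 mM EDTA and one without α-ketoglutarate. The last two test cofactor dependence, though bound iron may withstand EDTA.
4. Stop aliquots without acid and compare LC-MS retention times at +31.990 and +47.985 Da. An equal-mass replacement peak appearing with iron is a candidate for I. Where possible, match P to the metabolite of a strain blocked one step later.
5. Scale up whichever condition preserves P. The model rests on limited qualitative evidence, so test whether Fe(II) and ascorbate alone turn P into I.
6. NMR only implies an O–O bond, so seek a 2.016 Da gain on hydrogenolysis over palladium on carbon, allowing for rearrangement or mixtures.

If turnover requires added metal, load and desalt the protein or titrate to about one equivalent, guided by product identity. If supplementation leaves the products unchanged, it is acceptable.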